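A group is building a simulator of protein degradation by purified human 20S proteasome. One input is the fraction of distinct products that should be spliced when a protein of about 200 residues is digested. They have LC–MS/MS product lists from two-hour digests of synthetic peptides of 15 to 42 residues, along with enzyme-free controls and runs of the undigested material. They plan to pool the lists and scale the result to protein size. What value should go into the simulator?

Start from how the products arise. A fragment that keeps an original substrate end needs one cut, whereas an internal fragment needs two. Terminal fragments are more abundant and probably feed splicing preferentially. Expect about half of unique terminal products to be spliced, against roughly 13% of internal ones.

Of N unique products, let a fraction w be terminal. If the spliced fractions of the terminal and internal classes are T and I, there are NwT + N(1 − w)I spliced products. Dividing by N gives the share:

S = wT + (1 − w)I.

Lengthening a substrate adds interior but no ends, so w falls and S sinks toward I, even though possible pairings multiply. With the typical values, w = 0.9 gives 46% and w = 0.2 gives 20%. Pooling short substrates therefore overstates the protein value, and scaling up by pairings makes it worse. The procedure follows from this.

1. Remove products found in the enzyme-free controls. Digested synthesis impurities can look spliced and escape those controls, so also search the undigested material for faulty precursors, especially deletions, and exclude products sharing their junctions. Confirm key products with independently synthesized substrate. Keep the early time point, which limits product re-entry.
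2. Label a product terminal if it contains the substrate's first or last residue, in either splice partner. Label the rest internal, and flag ambiguous mappings.
3. Calculate w, T and I for each substrate and plot them against length. Expect w to fall while T and I stay fairly stable. If they drift, use length-specific values.
4. Give the simulator I, favoring the longest substrates, because synthetic ends are arbitrary. Resample whole substrates for its uncertainty.

The mechanism is inferred, and the split is unconfirmed in whole proteins, so check the input with a protein digest. It describes sequence diversity and cannot serve as a molar yield.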